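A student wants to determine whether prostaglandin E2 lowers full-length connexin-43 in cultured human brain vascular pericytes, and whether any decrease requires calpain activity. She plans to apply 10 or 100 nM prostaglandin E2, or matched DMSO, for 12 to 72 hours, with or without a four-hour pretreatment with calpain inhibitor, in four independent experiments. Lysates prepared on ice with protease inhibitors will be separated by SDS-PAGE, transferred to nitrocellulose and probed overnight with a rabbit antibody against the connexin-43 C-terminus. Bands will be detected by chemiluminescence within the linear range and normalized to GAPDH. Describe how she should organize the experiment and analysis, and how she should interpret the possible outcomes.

A misleading result could arise if calpain removed the C-terminal epitope and left the remaining protein invisible, which GAPDH and vehicle controls would not reveal. However, the question concerns full-length connexin-43, and a clipped molecule is no longer full-length. The readout is therefore appropriate. Cleavage after lysis should be minor with cold, inhibited lysates.

A more relevant limit is inhibitor selectivity. Some calpain inhibitors also block cathepsins or the proteasome, which influence connexin turnover. This would show partly as an increase with inhibitor alone, and a rescue can be confirmed by calpain knockdown.

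Each experiment should cross vehicle, 10 nM and 100 nM prostaglandin E2 with inhibitor or its vehicle at every time point, keeping DMSO equal and the inhibitor present throughout. She should sum the full-length bands, including phosphorylated forms, normalize to GAPDH, and test the prostaglandin-by-inhibitor interaction on log values, with experiment as a block.

A decrease against time-matched vehicle shows that prostaglandin E2 lowers full-length connexin-43. Loss of that decrease, relative to inhibitor alone, supports a calpain requirement, while partial rescue suggests a contribution. An unchanged decrease suggests calpain independence, provided inhibition was effective. No decrease means no detectable effect under these conditions. Rescue would not by itself establish direct cleavage or loss of the whole protein.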